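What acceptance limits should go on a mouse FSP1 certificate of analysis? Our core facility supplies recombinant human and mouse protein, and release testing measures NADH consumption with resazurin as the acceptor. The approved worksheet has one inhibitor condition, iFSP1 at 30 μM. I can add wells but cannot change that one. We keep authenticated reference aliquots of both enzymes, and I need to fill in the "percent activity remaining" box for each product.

Most people would write "human inhibited, mouse unaffected", following the compound's reputation from cell work. That specification rejects correct mouse protein. Purified, the two enzymes have IC50 values of approximately 0.33 μM and 13 μM respectively, so your mandatory dose hits both hard.

For that box, start with at most 10% remaining for human and 15–50% for mouse. These limits are unvalidated, and that well says little about species.

The useful addition is a well near 2 μM, where the calculated activities separate to about 14% and 86%. To locate it precisely, titrate your reference aliquots from 0.01 μM up to 100 μM or the solubility limit, using the worksheet's substrate concentrations. Correct for blanks, normalize to solvent, and fit y = 1/[1 + (concentration/IC50)^h], where h is the Hill coefficient. Use the geometric mean of the two fitted IC50 values.

Finalize both wells' limits from independent runs containing both references, checking that the species stay separate. A lot outside either product's limits needs a full curve or intact mass.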